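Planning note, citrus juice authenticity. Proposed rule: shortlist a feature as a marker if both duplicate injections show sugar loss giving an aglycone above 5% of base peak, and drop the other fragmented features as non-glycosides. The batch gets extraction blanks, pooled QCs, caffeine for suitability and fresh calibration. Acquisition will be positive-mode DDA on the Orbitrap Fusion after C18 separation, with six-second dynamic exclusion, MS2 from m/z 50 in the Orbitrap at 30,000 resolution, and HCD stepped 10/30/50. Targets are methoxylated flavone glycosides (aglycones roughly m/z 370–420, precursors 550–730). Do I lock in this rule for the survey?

Precursors of 550 to 730 and aglycones of 370 to 420 fit the loss of one or two sugars, or an acylated sugar. O-glycosidic bonds break easily and a methoxylated flavone holds the proton well, so stepped 10/30/50 should generate plenty of aglycone. C-glycosides would behave differently, but such heavily substituted targets are much more plausibly O-linked.

Is sampling limiting? A 30,000-resolution scan takes under a tenth of a second, against chromatographic peaks lasting several seconds or more. Six-second exclusion is reasonable on that scale, and the blanks and pooled QCs cover contamination and drift.

Will the aglycone reach the detector once formed? It lies at seven to eight and a half times the first mass of 50, with precursors at eleven to nearly fifteen times. The first mass influences the RF settings used to trap and transfer ions, and settings that accommodate very light ions confine heavy ones less effectively. A nominally permitted scan range therefore need not have even transmission. The risk is that the aglycone is strongly underrepresented while a small sugar or acyl fragment becomes the base peak, though laboratories' results on this loss of heavier ions are mixed.

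A 5% threshold allows a dominant ion considerable attenuation, so some targets may pass regardless. Those dividing their signal among several fragments have less room, and the rule would label them non-glycosides. Would anything expose this? Duplicate injections share the bias, and calibration does not establish transmission under this particular method. Caffeine, at m/z 195 with its main fragment at 138, is too light to reveal it. Meanwhile, nothing in the rule needs ions near 50.

Hold off locking the rule until you have injected a known methoxylated flavone O-glycoside in the target range, or juice containing one, with first masses of 50 and 150 at identical collision energies. If the aglycone is markedly stronger at 150, use that setting for the survey. If it clears 5% comfortably and similarly in both, keep the method and rule. If it fails in both, do not use its absence to discard features.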